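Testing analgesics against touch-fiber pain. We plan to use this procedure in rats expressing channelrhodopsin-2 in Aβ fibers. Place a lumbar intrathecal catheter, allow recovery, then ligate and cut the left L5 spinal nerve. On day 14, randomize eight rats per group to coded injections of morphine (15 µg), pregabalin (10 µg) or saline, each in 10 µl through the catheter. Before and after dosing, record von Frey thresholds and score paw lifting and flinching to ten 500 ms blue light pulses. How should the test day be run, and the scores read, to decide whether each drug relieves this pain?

Let's start with what withdrawal tests assume. They were developed with natural stimuli in animals that can move normally, and they treat less movement as less pain. Our rats can still withdraw, but filaments recruit a mixture of fibers, while light selects the Aβ fibers. Morphine could therefore raise von Frey thresholds by suppressing nociceptor input and leave light responses intact. That would be an informative result.

Could we be scoring an ordinary touch reflex? We can check against the right paw, where light should evoke little sustained lifting or flinching. Could sedation or weakness mimic relief? At these spinal doses, impairment large enough to erase withdrawal is unlikely, and a brief gait and righting check should reveal it.

So we can run the plan as written. We habituate for 30 to 60 minutes, confirm left-sided hypersensitivity and record baselines. We inject slowly, flush the catheter's dead volume, and retest at about 30, 60, 120 and 180 minutes to cover morphine's earlier peak and pregabalin's potentially later one. We keep test order, light intensity and plantar site fixed, leave about ten seconds between pulses, and verify catheter placement afterward.

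We then compare each drug's change from baseline with saline's, separately for each measure. A fall in light scores with intact movement supports relief of Aβ-evoked pain behavior. Higher von Frey thresholds with unchanged light scores mean the drug is active but does not relieve this component at that dose. If neither changes, we check delivery and dose before calling it ineffective.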